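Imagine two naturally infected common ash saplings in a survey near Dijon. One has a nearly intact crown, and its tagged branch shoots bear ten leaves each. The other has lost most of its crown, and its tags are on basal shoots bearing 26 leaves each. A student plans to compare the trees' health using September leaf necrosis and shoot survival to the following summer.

Which shoots should be expected to fare better?

The basal ones should. On such saplings, shoots above 20 leaves show less necrosis and much less mortality by the next season, judging from a small comparison between unmatched groups.

Why does that undermine the plan?

Such shoots usually sprout from severely damaged trees, so the sicker sapling could score as the healthier.

What should the student do?

She should rank both trees by crown dieback, exclude the 26-leaf shoots from the survey's main analysis, and separately report their share, necrosis and mortality.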